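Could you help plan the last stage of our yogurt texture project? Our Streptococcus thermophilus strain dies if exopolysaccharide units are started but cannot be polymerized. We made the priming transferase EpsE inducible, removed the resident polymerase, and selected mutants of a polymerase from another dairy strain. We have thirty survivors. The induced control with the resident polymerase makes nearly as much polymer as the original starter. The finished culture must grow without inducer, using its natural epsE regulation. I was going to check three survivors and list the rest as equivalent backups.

Test every candidate under natural epsE regulation before calling any of them a backup. Your control shows that an efficient polymerase gives similar output in both settings. It does not show that a weak polymerase faces a similar task in both. Newly selected enzymes may sit just above the survival threshold, and a later limiting step could hide a large difference in precursor supply. These explanations are plausible but unproven, so settle the practical question directly.

1. Drop survivors that make no polymer, since shutting down the pathway also prevents death. Retransform the other alleles into fresh selection cells. This confirms rescue under selection conditions only.
2. Measure polymer per cell mass for each variant, the original starter, and the selection strain carrying the resident polymerase. Compare colony size and cell shape. Low yield suggests marginal function even if growth looks good.
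3. Build the decisive test strain, with epsE under natural control and an inducible resident polymerase gene elsewhere. Keep that copy on while placing each variant at the normal polymerase locus, preserving its promoter and ribosome-binding site. This protects you from selecting suppressors during construction.
4. Plate serial dilutions of every strain with and without inducer. Include controls carrying the resident polymerase and the unmutated foreign one at the same locus. Record colony size and calculate uninduced colony count divided by induced colony count, correcting for dilution. Look for a ratio and size approaching those of the resident control.
5. Remove the inducible copy from strains that pass, because leaky expression could be keeping them alive. Confirm that they still grow and make polymer.

Give your team separate lists for rescue in the selection strain and rescue in the starter. You cannot yet predict the length of the second list, so leave time for more selection in case most candidates fail.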